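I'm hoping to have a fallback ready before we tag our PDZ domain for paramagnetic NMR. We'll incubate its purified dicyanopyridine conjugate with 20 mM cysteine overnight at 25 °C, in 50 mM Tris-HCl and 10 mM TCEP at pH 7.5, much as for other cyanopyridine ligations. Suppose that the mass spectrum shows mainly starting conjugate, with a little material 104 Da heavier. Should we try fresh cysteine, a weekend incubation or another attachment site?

All three options keep the concentrations and buffer that you took from a neighbouring reaction. Shared chemistry tells you what product can form, but much less about how quickly. If one version involves an additional charged group, it may need far more reagent, and may respond to ions that appear nowhere in the equation.

Free cysteine has a carboxylate, and reacts less readily than aminothiols without one. Your mixture supplies little of it and no NaCl, so that spectrum is about what I'd expect from perfectly good reagents at a perfectly good site. The heavier species has just one nitrile converted. Below 100 mM aminothiol the reaction tends to stop there, and you could lose a weekend, or a round of cloning, only to see it again.

Raise the salt and the cysteine together, since converting both nitriles quickly depends on both. Salt perhaps screens repulsion, though this hasn't been established. Set up 50 µM conjugate with final concentrations of 300 mM NaCl and 0.5 M cysteine, keep your Tris and TCEP, and adjust to pH 7.5. After 30 minutes at 25 °C, look for a 208 Da gain. If the domain dislikes that mixture, run time courses at several concentrations of each ingredient, and choose the mildest that completes both additions.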